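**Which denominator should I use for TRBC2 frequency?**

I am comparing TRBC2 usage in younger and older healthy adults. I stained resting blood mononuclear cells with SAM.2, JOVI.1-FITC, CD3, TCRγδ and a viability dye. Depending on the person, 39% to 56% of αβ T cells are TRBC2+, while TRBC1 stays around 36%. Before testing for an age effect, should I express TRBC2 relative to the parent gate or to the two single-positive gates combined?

**Best answer**

Use all αβ T cells, but first find out why your percentages leave up to a quarter of them unassigned. Almost every healthy αβ cell carries one of these chains. SAM.2 can leave dim TRBC2+ cells in the negative gate, to a degree that varies by donor and could pass for biology. Dividing by the single positives remains biased because those cells are still missing from the numerator.

Plot TRBC1 against TRBC2 for live CD3+TCRγδ− singlets. You want two distinct clusters, roughly 1–2% double positives and at most about 3% double negatives. Laboratories report mixed results with these clones, so test an alternative such as JX1.1 on several of your donors. Accept it when the plot meets those criteria and its count lies within a few points of the TRBC1-negative percentage, then restain.

If restaining is impossible and JOVI.1 shows two clean peaks, cut at the valley and report 100 × TRBC1-negative αβ cells / all αβ cells as inferred TRBC2. Reserve that shortcut for healthy, resting cells, since patient samples can show spurious dim subsets or receptor loss.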